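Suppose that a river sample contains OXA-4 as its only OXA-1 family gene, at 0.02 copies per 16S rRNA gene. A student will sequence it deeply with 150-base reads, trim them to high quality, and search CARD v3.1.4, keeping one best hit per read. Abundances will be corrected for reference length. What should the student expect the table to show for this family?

Sequencing errors might seem the likeliest source of false alleles, but after quality trimming they should affect only a small share of reads.

Consider instead what happens in a tie. A procedure that returns one answer does so even when the evidence fits several equally. If its reference collection includes pieces of a record under independent names, ties are routine, and flawless observations of one object are reported as several.

Here the complete record is OXA-4, at 831 bp. The release also holds 768 bp of it as OXA-33 and 705 bp as OXA-140. The table is therefore likely to show several genes, each below 0.02. Their shares depend on how the software breaks ties, but the leader may show only about 0.01, and OXA-4 need not be near the top.

A student who did not know the answer could recover it by aligning the reported references with their family. Both short entries lie wholly within OXA-4, which makes it the candidate ahead of the more famous OXA-1. Assembly should then yield the complete gene, and remapped reads should agree at its distinguishing positions. Counting each read once against all 831 bp should restore about 0.02, to be reported as OXA-4 with the merged labels noted.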